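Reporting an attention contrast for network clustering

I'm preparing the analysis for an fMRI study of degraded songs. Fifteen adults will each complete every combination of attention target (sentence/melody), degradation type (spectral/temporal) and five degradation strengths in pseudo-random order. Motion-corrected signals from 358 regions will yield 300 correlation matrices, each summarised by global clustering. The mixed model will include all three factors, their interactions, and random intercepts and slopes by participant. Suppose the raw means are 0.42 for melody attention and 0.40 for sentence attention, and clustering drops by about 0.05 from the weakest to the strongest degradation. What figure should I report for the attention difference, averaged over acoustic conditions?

Each listener passes through all 20 conditions, meeting every degradation type and strength under both attention instructions. Correlated predictors could blur the attention effect if, for example, melody trials were more often lightly degraded. Here the complete crossing makes the factors independent by design. The 0.05 decline with degradation enters both attention means with the same weighting, so it needs no subtraction.

From one block to the next, a listener must switch targets while the haemodynamic response to the previous sound fades, and may gradually tire. These effects would bias the contrast if one task consistently came later or followed particular conditions. Pseudo-random ordering makes a substantial imbalance unlikely, and brief carryover would mostly soften the difference slightly.

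The remaining risk lies in reading the model output. With interactions and default treatment coding, the coefficient labelled attention describes the difference at the reference degradation type and at zero or reference strength. That need not equal the average difference. A contrast of estimated marginal means, weighted equally across the ten acoustic conditions, gives the required quantity, and with these complete, balanced data it should match the raw contrast.

The figure to report is 0.02 clustering units higher for melody than for sentence attention (0.42 versus 0.40), averaged over degradation type and strength. Its confidence interval should come from that marginal contrast in the mixed model, since the means alone cannot supply it.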